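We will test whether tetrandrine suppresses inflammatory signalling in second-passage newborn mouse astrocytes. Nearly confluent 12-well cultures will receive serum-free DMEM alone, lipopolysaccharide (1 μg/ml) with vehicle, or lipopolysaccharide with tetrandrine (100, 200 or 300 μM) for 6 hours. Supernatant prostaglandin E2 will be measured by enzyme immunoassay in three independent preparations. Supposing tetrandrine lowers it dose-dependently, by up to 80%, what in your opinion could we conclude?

I picture what one of these astrocytes meets when the medium changes. Its serum disappears, and it is bathed in a lipophilic weak base with no albumin to bind it. Within minutes, tetrandrine enters its membranes and becomes trapped in its acidic lysosomes. Over the next hour or two, I would expect swollen lysosomes, disturbed calcium handling and stressed mitochondria. Those are the same hours in which it must make cyclooxygenase-2 and prostaglandin E synthase to answer the lipopolysaccharide. By six hours, it may well be rounded, leaking or detached.

How much injury would matter? Losing most of the functioning cells could explain the entire 80% fall, and would look just as dose-dependent. Tetrandrine acts on its usual targets at low micromolar concentrations and commonly kills cultured cells at a few tens of micromolar over a day. Six hours is shorter, and confluent astrocytes are fairly hardy, but 100 to 300 μM without serum is far beyond that range. I think substantial injury is likely. The drug may also precipitate at neutral pH, making the true dose uncertain. Neither the vehicle control nor the supernatant assay would reveal these problems.

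I could conclude only that less prostaglandin E2 accumulated, and my likeliest reading is that toxicity explains much of it. I would repeat at roughly 0.1 to 10 μM, with a drug-only arm, and measure lactate dehydrogenase release, ATP and attached cell counts at six hours, including at the original doses. A fall in prostaglandin E2 and cyclooxygenase-2 induction in demonstrably healthy cells would support suppressed inflammatory signalling.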